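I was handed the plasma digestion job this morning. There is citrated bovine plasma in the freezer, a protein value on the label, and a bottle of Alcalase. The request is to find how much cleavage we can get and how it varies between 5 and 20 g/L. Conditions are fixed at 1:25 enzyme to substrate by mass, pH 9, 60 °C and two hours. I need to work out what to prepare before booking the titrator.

My first instinct is to dilute and go, but then I would be varying salts and anticoagulant together with protein. Nor could I trust 5 g/L as a baseline. Even there, I should expect small solutes to take roughly a third off the reading.

So I need cold room time first. I will reserve some plasma, put the remainder in 14 kDa dialysis tubing, and keep changing the distilled water until its conductivity settles around the fresh value of 1 µS/cm. The label concentration will no longer apply, so I must reassay protein before calculating any dilution or dose.

Both stocks will be run at 5 and 20 g/L. I will get percentage hydrolysis by multiplying base volume in mL by normality and by 100, then dividing by the product of protein in grams, 0.992 and 8.3 meq/g.

I want to compare height as well as slope. If dialysis lifts both loadings to one level, protein concentration was not the obstacle. I still could not name citrate as the culprit without adding it back to the dialysed stock.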